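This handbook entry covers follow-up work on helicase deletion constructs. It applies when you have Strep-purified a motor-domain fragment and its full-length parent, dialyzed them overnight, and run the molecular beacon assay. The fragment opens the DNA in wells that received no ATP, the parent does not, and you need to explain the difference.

1. Record both proteins' A260/A280 against dialysate, because a fragment may retain nucleotide that its parent releases. Expect roughly 0.6 when clean, and distrust values approaching 1.
2. Exchange into fresh dialysis buffer until readings stabilize around 0.6, since one night may be insufficient.
3. Test starting and redialyzed stocks at identical concentrations, plus and minus ATP. A newly acquired ATP requirement points to co-purified nucleotide, while complete inactivity suggests damage. Never skip this test, as the effect is sparsely documented and absorbance is indirect.
4. Turn to nucleases or passive melting if activity persists, because leftover fuel is then less plausible.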